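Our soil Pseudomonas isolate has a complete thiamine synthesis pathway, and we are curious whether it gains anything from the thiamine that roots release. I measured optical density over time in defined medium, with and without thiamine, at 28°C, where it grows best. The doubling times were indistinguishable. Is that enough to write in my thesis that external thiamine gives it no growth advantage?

**Best answer:** It supports that statement only for 28°C in your medium. Synthesis can be costly without limiting growth, and whether a supply helps can depend on temperature. Staphylococcus aureus, for instance, can gain nothing from biotin at its optimum yet grow noticeably faster with it when cooler. Findings vary between labs, and your species and vitamin may behave differently, so test this yourself.

Above all, run both treatments below, at and above the optimum, perhaps at 18, 28 and 33°C. Use thiamine-free medium and a washed, heavily diluted inoculum to limit carryover. If you have a thiamine synthesis mutant, check that it grows only when supplemented.

Plan each run around the slower culture, using time = lag + doubling time × log2(target OD/starting OD). Fit ln(blank-corrected OD) against time over the exponential phase, and divide ln2 by the slope to get the doubling time.

Compare the treatments within each temperature and repeat with independent cultures. If they match throughout, report no detectable benefit across that range in that medium.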